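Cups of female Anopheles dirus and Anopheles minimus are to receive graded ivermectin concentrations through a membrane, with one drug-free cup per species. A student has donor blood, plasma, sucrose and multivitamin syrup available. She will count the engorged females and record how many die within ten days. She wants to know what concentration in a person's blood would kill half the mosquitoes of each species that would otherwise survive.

A fraction b dies anyway, and concentration C kills some of the remainder, giving mortality = b + (1 − b) × C^h / (LC50^h + C^h), with slope h.

At C = 0, LC50 disappears, so controls cannot expose anything that shifts it. Plasma raises it in An. dirus but lowers it in An. minimus. Therefore, feed both fresh whole blood.

Vitamins appear to lower b, but prolonged use inflates the An. dirus LC50. Therefore, give 5% syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose. Evidence is limited, so check both parameters against sucrose alone.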